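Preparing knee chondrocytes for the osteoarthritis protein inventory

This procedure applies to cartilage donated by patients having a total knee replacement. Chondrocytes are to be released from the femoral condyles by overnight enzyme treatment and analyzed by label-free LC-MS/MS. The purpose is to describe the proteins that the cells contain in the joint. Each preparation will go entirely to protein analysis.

Fix the cartilage lightly before it meets any enzyme. Chondrocytes that spend the night alive in collagenase change their expression. Most proteins show no clear shift, but hundreds differ from those in cells fixed beforehand, mainly upward, and the stress protein HMOX1 ends up roughly a hundredfold higher.

1. Place 1.5 g of cartilage fragments in 0.1% paraformaldehyde for 2 hours at 4°C. This step matters most, because fixing after isolation would preserve a response that has already occurred.
2. Wash in PBS to remove the fixative.
3. Incubate in 0.1% pronase for 1 hour at 37°C, in high-glucose DMEM with 10% fetal bovine serum, to loosen the matrix.
4. Digest overnight with agitation in 0.1% type I collagenase, using the same medium and temperature. Lightly fixed tissue still releases its cells.
5. Wash the cells to remove serum and enzymes, and lyse them in 5% SDS buffer. Expect about 7,000 quantifiable proteins.
6. Confirm key proteins in undigested tissue, and never report the copy numbers as native values. Fixed cells might lose protein during digestion, a possibility that has not been tested.

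If a project needs to retain an unfixed digest, split cartilage from three or four donors. Fix one half before digestion and the other afterward, then immunoblot equal cell numbers for the project's targets and HMOX1.

- If targets consistently differ by more than 1.5-fold, fix first and check them in undigested tissue, because either half could be distorted.
- If targets and HMOX1 all match, fixation may have failed, so compare with undigested tissue.
- If targets match and HMOX1 is much lower in the half fixed first, a change common to both halves is not excluded, but you have grounds to continue. Keep the existing digest for those targets.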